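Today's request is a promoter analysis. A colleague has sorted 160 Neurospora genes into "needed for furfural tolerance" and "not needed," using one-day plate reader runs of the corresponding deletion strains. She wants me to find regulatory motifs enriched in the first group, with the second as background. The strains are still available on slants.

My motifs will depend on those labels, and "not needed" is unproven. Deletions that look healthy by absorbance can struggle on furfural agar, though how often is unclear. Before searching, I'll ask for all 160 on agar and in wells, including a strong dose, around 60 mM. We'll record germination, lag and extension over several days as distinct traits, comparing each strain's response against its untreated control and then against wild type. Reproducible sensitivity anywhere moves a gene into the first group. Only genes negative in both formats belong in my background.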